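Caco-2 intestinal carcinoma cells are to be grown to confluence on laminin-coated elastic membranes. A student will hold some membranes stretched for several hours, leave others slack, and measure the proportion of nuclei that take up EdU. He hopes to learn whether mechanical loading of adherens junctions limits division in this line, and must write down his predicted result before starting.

**1. If loaded junctions limit division, must labeling fall?**

No. Confluent A431 carcinoma cells on collagen-coated silicone show no clear change with sustained stretch, but show a junction-dependent fall if focal adhesion kinase (FAK) is inhibited. Growth promotion by stretch-activated FAK is the probable reason. Results vary by laboratory, and with another line and coating, masking is a risk he must test for.

**2. Which result would suggest masking in Caco-2?**

He should run slack and stretched membranes simultaneously, each with vehicle or with a FAK inhibitor supplied before and during stretch. He then divides stretched by slack labeling within each treatment. Masking fits if the inhibitor both prevents a stretch-induced rise in FAK Tyr925 phosphorylation and lowers this ratio. The sheets must stay attached, and slack cultures must still incorporate EdU.

**3. How would he connect such a fall to junctions?**

After reproducing it with a second form of FAK blockade, he should repeat the inhibited pair with α-catenin and control knockdowns. If only the α-catenin knockdown loses the fall, he should report it as junction-dependent.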